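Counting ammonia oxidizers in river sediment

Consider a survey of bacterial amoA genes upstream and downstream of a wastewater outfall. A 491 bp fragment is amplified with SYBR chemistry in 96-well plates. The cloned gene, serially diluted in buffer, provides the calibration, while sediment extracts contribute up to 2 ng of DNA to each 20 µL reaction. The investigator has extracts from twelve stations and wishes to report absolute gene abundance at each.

Calibration is valid only when standards and unknowns amplify equally well. For products of roughly 350–720 bp, wells containing very little total DNA can amplify markedly less efficiently. Plasmid standards then reach threshold late, and sediment counts may come out several times too high. An acceptable calibration slope does not exclude this error.

The central remedy is to include non-target DNA in the master mix used for every well. Adding it only to the standard diluent neglects dilute extracts, and BSA should not be assumed to replace it.

**Prepare the reactions.** Linearize the standard, which will still need carrier. Choose a carrier without primer binding sites; pUC19 is convenient because its sequence is easily searched. Combine 10 µL of 2x mix, optimized primers (usually 0.2–0.4 µM each), 1 µL of 1 ng/µL carrier, template and water to 20 µL. This gives 0.05 ng/µL carrier. Treat no-template controls identically.

**Establish the dose.** Run concentrated and dilute standards beside representative extracts at 0, 0.025, 0.05 and 0.1 ng/µL. Larger amounts often produce apparent efficiencies above 100%, probably through baseline distortion.

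**Measure individual wells.** Export fluorescence before baseline subtraction, normalized to ROX if used. Estimate each baseline with a program such as LinRegPCR, then regress log10 corrected fluorescence on cycle across four to six exponential cycles:

Efficiency (%) = 100 × (10^slope − 1).

Adopt the lowest dose that brings standards and extracts together, aiming for 70–110%.

**Validate the counts.** Repeat the calculation at thresholds spanning a factor of ten, since drifting estimates suggest a remaining mismatch. Blanks must stay negative and melt peaks must be unaltered. Where possible, assay known genomic DNA at high and low concentrations. Inhibition requires its own test.

Support for this practice comes from a single laboratory, and some master mixes may not respond. Short products gain little, probe assays are untested, and the mechanism remains uncertain.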